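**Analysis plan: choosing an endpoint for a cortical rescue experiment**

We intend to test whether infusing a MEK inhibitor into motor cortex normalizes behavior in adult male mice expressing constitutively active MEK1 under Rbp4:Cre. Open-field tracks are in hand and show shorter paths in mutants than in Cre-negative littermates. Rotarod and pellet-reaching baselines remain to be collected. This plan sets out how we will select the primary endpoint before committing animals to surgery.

The natural first move is to power the rescue on the distance deficit. However, Rbp4:Cre is also active in liver, and these mutants develop liver enlargement that littermate controls lack. If systemic illness slows them, cortical treatment could fail despite inhibiting its target. That explanation is untested, so we will proceed in this order.

1. We will check hepatic recombination and liver-to-body weight ratios in a few age-matched mice per genotype.
2. Reaching baselines will use a 2-4 hour fast, piloted at two hours, before a single 5-minute session each day. All groups will otherwise eat freely, because conventional restriction can kill mutants even at 90% of initial weight. Illness at daily checks will end fasting and prompt veterinary review.
3. We will analyze successes divided by attempts in mice making at least 20 shaping reaches, comparing attempts and exclusions by genotype.
4. Distance will be reported beside rotarod performance as spontaneous activity, possibly reduced by liver pathology.

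Distance qualifies as the primary endpoint only if brain-restricted activation in layer V reproduces the deficit. If no measure shows a cortical deficit, we will postpone the rescue.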